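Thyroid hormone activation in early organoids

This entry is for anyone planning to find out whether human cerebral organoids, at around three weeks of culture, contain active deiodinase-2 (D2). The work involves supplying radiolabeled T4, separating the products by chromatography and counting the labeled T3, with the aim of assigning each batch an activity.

Young organoids can contain active D2 yet release no detectable labeled T3, so medium alone can mislead.

1. Sonicate washed, age-matched organoids on ice, because broken tissue reveals the enzyme. Measure protein.
2. Incubate at 37°C with freshly purified outer-ring-labeled T4 (0.5 µM), piloting dithiothreitol, protein and time for linearity. Include tissue-free blanks for background.
3. Calculate 2 × net fraction of counts in T3 × pmol T4 ÷ (mg protein × hours). Doubling covers label lost as iodide.
4. Report enzyme capacity, since living cells may produce much less.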